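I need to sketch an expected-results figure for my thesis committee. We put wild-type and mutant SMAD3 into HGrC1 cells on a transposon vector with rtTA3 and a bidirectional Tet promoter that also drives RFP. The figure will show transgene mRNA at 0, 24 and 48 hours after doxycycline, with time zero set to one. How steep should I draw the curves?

Draw both roughly flat, near one, and add a panel showing high expression relative to the reference gene from the outset. The Tet-Off system used to immortalize HGrC1 supplies tTA, which turns your promoter on before any drug arrives. Doxycycline merely puts rtTA3 in its place, so the familiar 10-100-fold climb is unlikely. The curves may drift either way according to which activator is stronger.

Label the shape as a mechanistic prediction. Continuous expression has been reported in these cells, but you need to measure the drug response yourself.

Look for RFP in untreated cultures today. Then collect treated and untreated RNA at all three times. With ΔCt defined as transgene Ct minus reference Ct, plot 2^(untreated ΔCt − treated ΔCt) beside the baseline ΔCt, which distinguishes an active promoter from a failed construct. In parental cells, check whether doxycycline suppresses an rtTA-free Tet reporter and whether it changes growth.

If tTA is active, present these as constitutive lines, comparing several clones per variant with RFP-only clones selected the same way.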